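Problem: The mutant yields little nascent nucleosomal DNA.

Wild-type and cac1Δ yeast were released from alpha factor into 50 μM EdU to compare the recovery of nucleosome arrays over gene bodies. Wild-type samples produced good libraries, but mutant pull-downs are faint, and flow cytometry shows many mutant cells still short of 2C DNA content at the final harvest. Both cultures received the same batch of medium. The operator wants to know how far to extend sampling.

Repeat both series with heavy isotopes in place of EdU. The analogue can cause checkpoint activation and a severe replication delay in cac1Δ at doses wild type withstands, and later samples remain stressed. Evidence for this is qualitative, so verify that omitting EdU restores near-normal timing and reduces checkpoint signalling.

Prelabel cells completely with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, move them into light medium during G1 arrest, and release. Fix at intervals, prepare MNase-digested DNA, and centrifuge it through CsCl. Sequence heavy-light fractions as newly replicated material, using each digest's heavy-heavy fraction as its reference.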